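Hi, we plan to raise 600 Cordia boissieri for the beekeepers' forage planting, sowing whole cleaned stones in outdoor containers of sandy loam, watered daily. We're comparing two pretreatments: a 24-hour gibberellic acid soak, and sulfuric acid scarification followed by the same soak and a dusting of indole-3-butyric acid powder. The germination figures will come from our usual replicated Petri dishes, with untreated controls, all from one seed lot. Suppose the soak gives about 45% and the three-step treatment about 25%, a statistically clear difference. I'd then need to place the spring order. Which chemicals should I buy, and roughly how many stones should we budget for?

Taken at face value, the dish results require 600/0.45, or about 1,330 stones, with the soak, and 600/0.25, or 2,400, with the three-step treatment, counting one plant per germinating stone. A shared seed lot, replication and a clear difference make seed quality and chance poor explanations for the gap. The order then depends on whether that gap will hold in outdoor containers.

One possible cause is acid injury to the embryos, which would follow the stones into any medium. Another is the indole-3-butyric acid. Auxins inhibit root elongation at high concentrations, and in a closed dish the powder stays in a small volume of water beside the emerging radicle. In sandy loam watered daily, it is diluted, leached and degraded, so the same dusting could become harmless or even help rooting. Meanwhile, thinning the hard stone may matter more in soil that dries between waterings than on constantly wet paper.

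The dishes could therefore penalize the three-step treatment for a reason that largely disappears in the nursery. Untreated controls cannot distinguish this from acid injury, because scarification and auxin were added together. A reversal outdoors is only a possibility, but neither the ranking nor the 45% can safely be assumed.

For budgeting, an assumed 80% survival from germination to planting raises the two requirements to about 1,700 and 3,000 stones. That allowance is a guess, and container emergence could be lower than either dish figure.

Ordering for the soak alone carries a real risk of choosing the poorer nursery treatment. Buy gibberellic acid, which both treatments need, and only enough sulfuric acid and indole-3-butyric acid to compare them in replicated outdoor containers under the intended watering. Budget provisionally for about 3,000 stones, and let healthy emergence in that trial set the bulk treatment and final quantity.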